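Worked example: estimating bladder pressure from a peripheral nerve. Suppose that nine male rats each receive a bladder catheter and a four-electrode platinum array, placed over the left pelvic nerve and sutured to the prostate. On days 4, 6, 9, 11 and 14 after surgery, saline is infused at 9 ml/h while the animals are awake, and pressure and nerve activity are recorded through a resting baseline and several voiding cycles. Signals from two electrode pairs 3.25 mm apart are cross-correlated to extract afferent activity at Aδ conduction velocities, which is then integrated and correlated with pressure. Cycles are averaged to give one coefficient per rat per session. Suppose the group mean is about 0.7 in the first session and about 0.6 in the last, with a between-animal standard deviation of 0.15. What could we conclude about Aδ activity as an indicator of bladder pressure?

An afferent impulse reaches the electrode pair nearer the bladder first. At Aδ speeds of roughly 2–10 m/s, it crosses 3.25 mm in about 0.3–1.6 ms, so cross-correlation selects traffic by both direction and speed. Muscle activity during voiding might seem a rival source of pressure-related signal, but it reaches both pairs almost simultaneously, while efferent impulses give the opposite delay. Both fall largely outside the selected window.

With nine rats, the standard error of each mean is 0.15/√9 = 0.05, giving 95% confidence intervals of roughly 0.58–0.82 initially and 0.48–0.72 finally. Both lie well above zero. Whether the fall of 0.1 is real depends on the paired changes within rats, which these summaries do not supply.

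We conclude that integrated Aδ activity is a moderately good indicator of bladder pressure during filling and voiding in awake rats, and remains so two weeks after implantation. It accounts for roughly a third to a half of pressure variance, enough to follow rises and falls, though not to give precise readings.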